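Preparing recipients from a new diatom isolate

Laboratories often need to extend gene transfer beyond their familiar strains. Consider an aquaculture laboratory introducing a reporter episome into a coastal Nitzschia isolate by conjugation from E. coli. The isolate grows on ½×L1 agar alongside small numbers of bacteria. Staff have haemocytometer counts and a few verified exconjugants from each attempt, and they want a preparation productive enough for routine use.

The recipient's growth medium deserves early attention. It is natural to suppose that organic nutrients benefit only contaminants, yet Phaeodactylum tricornutum grown on ½×L1 agar with 5% LB yields about twice as many cells. Equal numbers of those cells also produce about twice as many exconjugants. Both benefits occur with a low bacterial load, so a culture need not be axenic. Altered physiology is a possible explanation, but the evidence is limited, and each new species needs its own test.

1. Examine the stock, and reduce bacteria first if they are abundant.
2. Spread equal inocula on replicate ½×L1 plates with and without 50 mL LB per litre.
3. Grow for four days under the isolate's normal conditions, check for overgrowth, and record each harvest.
4. Adjust all suspensions to one diatom density, so that greater growth cannot be mistaken for better transfer.
5. Keep donor, mating agar, recovery and selection constant, and include controls without donor.
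6. Divide exconjugants by diatoms mated.

Retain LB if it consistently improves harvest or efficiency without harming the other.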